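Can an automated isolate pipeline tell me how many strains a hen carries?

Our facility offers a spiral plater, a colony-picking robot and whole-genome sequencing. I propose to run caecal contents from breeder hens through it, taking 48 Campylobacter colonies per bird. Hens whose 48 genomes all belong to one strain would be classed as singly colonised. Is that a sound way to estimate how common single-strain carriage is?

Genomes describe the chosen colonies in detail, but cannot reveal what was left on the agar. With ordinary mCCDA plating of mixed chicken samples, dozens of picks often miss abundant types that did grow. They can all belong to a type with only about 20% of the direct reads. If that reflects some types growing more efficiently, a robot that selects well-formed colonies could inherit the problem. Your plating system might do better or worse, so test it.

Split about five caecal samples. Deep-sequence the porA short variable region directly from one portion. Put the other through the robot, then wash off all the remaining growth and deep-sequence that to see what was available to pick. Compare both profiles with the porA types in your genomes.

A random set of 48 colonies misses a type at frequency p with probability (1 − p)^48, about 0.6% at p = 0.1. If misses exceed that expectation, the pipeline is unsuitable for judging composition.

Meanwhile, report matching genomes as one strain detected among 48 colonies, and classify your hens from the direct reads.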